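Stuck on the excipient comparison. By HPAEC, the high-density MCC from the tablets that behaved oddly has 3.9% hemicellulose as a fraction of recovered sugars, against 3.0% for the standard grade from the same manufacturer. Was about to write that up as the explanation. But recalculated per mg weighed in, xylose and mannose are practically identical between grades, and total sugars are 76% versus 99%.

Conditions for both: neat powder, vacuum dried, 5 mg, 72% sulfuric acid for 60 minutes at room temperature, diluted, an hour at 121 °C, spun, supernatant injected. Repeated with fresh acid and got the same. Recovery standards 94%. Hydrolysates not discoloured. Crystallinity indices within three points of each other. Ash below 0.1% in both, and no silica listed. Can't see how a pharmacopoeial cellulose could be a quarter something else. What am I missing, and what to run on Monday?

Most likely the missing quarter is cellulose that never dissolved and went out with the pellet. An hour in 72% acid is too short for some coarse, agglomerated MCC grades, probably because acid penetrates the dense particles slowly, and similar crystallinity doesn't rule this out. The dilute autoclave step barely touches what survives. Accessible hemicellulose is still released, so only glucose falls. The numbers fit: 3.0% multiplied by 99/76 is 3.9%. The hemicellulose difference is therefore almost certainly an artefact and shouldn't be written up. The recovery standards couldn't reveal this, because they start out soluble.

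On Monday, ball mill and dry some of each grade, then swell it in the 72% acid for one and four hours at room temperature. Run these in triplicate beside the original conditions. Spread the powder thinly, work it into the acid with a glass rod, and stir occasionally. Check against a dark background for specks or gel before diluting, and keep recovery standards in the run. If glucose per mg weighed rises towards the standard grade while xylose and mannose stay put, that settles it.

Four hours should cost little xylose or mannose at room temperature, but don't assume the same at 30 °C. The best time for your grade is uncertain, so shorten it if xylose falls. If the total stays several percent short, check lignin and extractives before blaming undissolved cellulose, and report the shortfall.

Keep the pellets from the original conditions too. The shortfall is only about 1.2 mg and is easily overlooked. Wash them, dry them and repeat both hydrolysis steps with the longer swell, since finding the missing glucose there is the most direct proof.

If there really is no pellet, the next candidate is soluble oligomers from incomplete second-stage hydrolysis. Look for cellobiose and later peaks with an acetate gradient, and autoclave an aliquot for another hour. Only if both checks fail would I question the material, starting with FTIR against the standard grade and the pharmacopoeial test for water-soluble substances.

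For the tablets, the better lead is physical. High-density grades generally compact less well and can be more sensitive to lubricant, so compare particle size, bulk and tapped density, moisture, and tensile strength against compaction pressure. Slow acid penetration may reflect the same low porosity, though that remains a hypothesis.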